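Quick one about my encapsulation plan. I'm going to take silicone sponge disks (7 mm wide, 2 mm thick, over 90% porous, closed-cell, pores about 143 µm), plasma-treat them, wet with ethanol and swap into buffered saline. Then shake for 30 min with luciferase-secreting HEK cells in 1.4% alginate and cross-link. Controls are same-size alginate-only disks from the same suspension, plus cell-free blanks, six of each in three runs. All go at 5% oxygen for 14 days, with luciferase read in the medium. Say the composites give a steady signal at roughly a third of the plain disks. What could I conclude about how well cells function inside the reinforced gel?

My first question is how many cells actually get into each disk, because total luciferase reflects cell number as well as output per cell. The word that stops me is closed-cell. The sponge may be over 90% void, but those voids are sealed off by silicone walls. Plasma and ethanol improve the wetting of accessible surfaces, but they don't connect the pores, and shaking won't carry cells or viscous alginate through intact walls. I'd expect gel only in the pores cut open at the surface, any torn ones, and an outer film.

Is that enough to explain the result? A disk this size has a volume of about 77 µL and a surface of about 120 mm². Filling to a depth of half to one pore gives roughly 8–17 µL, and a clinging film 0.1 mm thick adds about 12 µL. That is roughly a quarter to a third or so of the plain disk's load, so loading alone could explain the entire difference. Using the same suspension matches only the concentration, and the blanks only correct the background.

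I also wonder about the steady signal. At 5% oxygen, cells in the middle of a 2 mm alginate disk may be short of oxygen, depending on density, while the composite's cells sit right beside the medium. Their stability for 14 days would therefore say little about survival at depth.

So I couldn't conclude anything about function inside a reinforced gel. Most likely I'd be measuring a smaller number of working cells coating an empty silicone core, and the one-third signal wouldn't show impairment. I'd switch to an open-cell sponge with connections wide enough for cells, load it by compression or vacuum, and confirm filling in stained cross-sections. Then I'd normalise luciferase to viable cell number at the start and end.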